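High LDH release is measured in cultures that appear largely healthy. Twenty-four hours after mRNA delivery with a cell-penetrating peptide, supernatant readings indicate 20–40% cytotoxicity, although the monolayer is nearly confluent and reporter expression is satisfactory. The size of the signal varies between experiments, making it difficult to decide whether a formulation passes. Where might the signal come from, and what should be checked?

The likeliest source is real membrane damage early in the transfection, usually from excess free peptide. LDH released in the first few hours remains in the medium, while leaky cells reseal or survivors divide and fill the gaps. A healthy monolayer at 24 hours is therefore compatible with substantial earlier injury.

Next comes background or normalisation error. Serum contains LDH, so blanks must match the serum lot and percentage in each condition. A maximum-release control that is incompletely lysed, or taken from fewer cells, also inflates the result. Lyse matched wells at the time of sampling, subtract spontaneous release from both sample and maximum, and confirm that readings are in the linear range. Detached cells carried into the assay can contribute too, so spin supernatants at about 300 g for five minutes. Direct interference by the formulation is less likely.

One plate should distinguish these. Include untreated cells, vehicle, peptide alone, complexes and cell-free medium with and without complexes. Collect the medium at four hours, replace it, and sample again at 24 hours. In parallel wells, add propidium iodide during the first hour or two and count nuclei at 24 hours. Early LDH and dye uptake with normal final counts suggest transient leakage, whereas reduced counts suggest cell loss. Continued release points to ongoing toxicity, and a cell-free signal to background or interference.

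If damage is real, try three quarters and half the peptide at constant mRNA, then a lower dose or shorter exposure. To reduce variation, fix seeding density, exposure volume, mixing order and the age of the complexes. With an amphipathic peptide such as WRAP5, complexes stored for a month or more at 4 °C can release much less LDH than fresh ones and still express well, possibly because less peptide remains free. Check whether the low readings came from older batches. If the dose cannot be reduced, compare month-old and fresh complexes on one plate for LDH and expression, since the benefit may not hold for other peptides or cells.

For pass or fail decisions, use viable cell count or ATP alongside expression, with a reference formulation on every plate. At least 80% of untreated viability across three independent runs is a reasonable starting criterion, with early LDH reported separately as a measure of membrane damage.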